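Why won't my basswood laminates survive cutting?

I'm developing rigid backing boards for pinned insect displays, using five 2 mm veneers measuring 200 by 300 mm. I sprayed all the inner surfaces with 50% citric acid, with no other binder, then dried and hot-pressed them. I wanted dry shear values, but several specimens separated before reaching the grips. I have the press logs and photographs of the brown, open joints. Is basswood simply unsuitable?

Open joints like these can arise when two acid-coated faces are pressed together, and spraying every inner surface creates that pairing throughout. It suits many glues, but citric acid bonds through the wood's own polymers, and in poplar double coating can lead to severe separation. The brown colour itself is normal.

Before abandoning basswood, remake the board with acid on just one side of each interface. At 134 g/m², your sheets need about 8 g of solution per joint. Spray four on their upper sides, mark them and leave the fifth clean. After six hours at 60 °C, pile them sprayed side up, grain parallel, under the clean sheet. Use 180 °C, with 5 minutes at 1.5 MPa, 10 at 3.0, 2.5 at 1.5 and 2.5 at 0.5. Aim for at least 1 N/mm² dry.

This advice rests on limited poplar evidence, and excess acid could matter as much as its location. Check by making several boards each with 8 g facing bare wood, 4 g facing 4 g, and 8 g facing 8 g, changing nothing else.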